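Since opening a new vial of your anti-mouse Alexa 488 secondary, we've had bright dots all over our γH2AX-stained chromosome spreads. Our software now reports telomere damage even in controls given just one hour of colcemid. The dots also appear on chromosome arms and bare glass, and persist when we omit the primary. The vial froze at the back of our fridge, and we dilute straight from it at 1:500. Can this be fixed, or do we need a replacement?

This can usually be fixed. Dots on bare glass without primary point to secondary antibody aggregates, most likely from the freezing.

1. Spin the vial at 12,000 to 16,000 g for 10 minutes at 4 °C. Transfer the supernatant, leaving the bottom few microlitres even if you see no pellet.
2. Dilute 1:500 in freshly filtered blocking buffer and spin again just before use. If needed, pass the diluted antibody through a low-protein-binding 0.22 µm filter.
3. Stain a no-primary slide and a known positive, such as irradiated cells, washing three times for five minutes in PBS with 0.1% Tween 20. Include a slide without secondary to check your buffers.

If the glass is clean and the positive is bright, carry on, storing the antibody in the dark at 4 °C, away from the back wall. If the secondary still gives dots or the signal is weak, replace it, and send us the lot number and a no-primary image when you get in touch.

Repeat the affected staining on spare slides, since aggregates over telomeres can't reliably be separated from real foci by thresholding.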